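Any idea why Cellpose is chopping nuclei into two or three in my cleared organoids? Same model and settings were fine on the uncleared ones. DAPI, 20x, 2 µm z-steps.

Most likely the nuclei no longer match the size Cellpose expects. Some clearing methods swell tissue, and nuclei much larger than the set diameter tend to get split. Clearing also changes the refractive index, which changes their apparent length in z.

Overlay the masks on about 20 nuclei in XY and XZ, and compare their widths and heights with the uncleared ones. The way they split should identify the cause:

- If the pieces sit side by side and the nuclei are wider, set the diameter to the new measured width in pixels. Trying 1.25, 1.5 and 2 times your old value on a small crop is a quick test.
- If the pieces are stacked in z, check the anisotropy, which is the z-step divided by the XY pixel size. With an air objective, true spacing is roughly the nominal step times the medium's refractive index, so 2 µm becomes about 3 µm at an index of 1.5. If you stitch 2D masks, try lowering stitch_threshold to 0.1 to 0.25. In full 3D mode, try flow3D_smooth at about 2 if your version has it.
- If the cuts follow bright chromatin spots, the sharper cleared images may be revealing texture that the model reads as separate objects. Apply a Gaussian blur with a sigma of 1 to 2 pixels.
- If only dim or deep nuclei fragment, suspect weak DAPI. Lower cellprob_threshold to between −1 and −2, and restain for longer after clearing next time.

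Check that the zoom and pixel size really match, too. If you used solvent clearing, the nuclei have probably shrunk, so reduce the diameter and use 1 µm steps.

If tuning isn't enough, correct a few hundred nuclei in the GUI and fine-tune your existing model. Test it against a separate hand-counted crop, watching for merged neighbours, since most fixes for splitting can overshoot.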